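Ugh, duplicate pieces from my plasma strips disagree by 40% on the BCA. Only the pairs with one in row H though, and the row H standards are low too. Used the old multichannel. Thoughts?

It's almost certainly the multichannel underdelivering on the channel that serves row H. The standards never touched a strip, so their being low too points away from your samples.

These are the possibilities, likeliest first:

1. The tip isn't sealing. End channels often seat poorly, especially if you load tips at an angle or the O-ring is worn. Try fresh, properly matched tips pressed on evenly, then clean the cone and replace the ring if it has one.
2. The channel has a leaking piston seal or a partial blockage. If fresh tips don't help, it needs servicing.
3. Row H is heating or reading differently. This is much less likely at 40%, but if the pipette passes, seal the plate, incubate it evenly and check that it sits flat in the reader.

For a quick check, draw up water, compare the levels across the tips, and hold the pipette upright for 20 seconds to watch for drips. Then weigh a few dispenses from that channel and a neighbor at the volumes you used, with 25 µL weighing about 25 mg and 200 µL about 200 mg. You can also dispense dye with the pipette turned around. If the low wells move to row A, it's the pipette. If they stay in H, rotate the plate in the reader to check the optics.

Rerun the affected eluates with fresh standards, using a good multichannel or a single channel pipette. The usual setup is 25 µL of sample plus 200 µL of working reagent, 30 minutes at 37 °C, read at 562 nm. If eluate is short, 10 µL works with some loss of sensitivity.

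If you can't rerun, exclude all of row H, refit the curve and report the surviving partners as single measurements. Refit before trusting any other samples too, since the low standards may have inflated their values. Tape a warning on that pipette before someone else borrows it.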